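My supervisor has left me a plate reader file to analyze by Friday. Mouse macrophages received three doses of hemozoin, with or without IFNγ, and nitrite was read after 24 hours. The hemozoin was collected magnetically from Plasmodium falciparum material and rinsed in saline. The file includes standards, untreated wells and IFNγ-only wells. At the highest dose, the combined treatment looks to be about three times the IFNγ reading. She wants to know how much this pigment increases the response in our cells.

A tripling makes me pause, because hastily precipitated β-hematin can produce one too. That material tends to consist of clustered nanocrystals, which stimulate mouse macrophages more per microgram than synthetic crystals of parasite size. If ours had come from a flask of hemin, I would want electron micrographs and a comparison with natural pigment at matched heme before saying what the number represented.

These crystals, however, were grown by the parasite. No synthesis set their size, and a saline rinse is not a lipid extraction. The material in the wells is the very pigment she is asking about, so the ordinary analysis applies.

I will subtract the blank, convert absorbance to nitrite with the standard curve, and look at the pigment-only wells against the untreated ones. Then I will divide each combined-treatment value by the IFNγ-only mean and plot the ratios against dose, showing the variation among wells. If the top ratio comes out near three, I will report it unchanged, stating the cell type, the pigment source and that it comes from a single plate.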